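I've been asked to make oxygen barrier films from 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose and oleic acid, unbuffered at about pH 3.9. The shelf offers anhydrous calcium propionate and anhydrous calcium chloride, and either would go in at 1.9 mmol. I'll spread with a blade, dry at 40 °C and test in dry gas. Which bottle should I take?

The obvious concern is that the heavier salt gives less calcium per gram, but I'm dosing by moles, so that is covered.

That leaves the part of each salt I'm tempted to call a spectator. A basic anion mops up protons, while a nonbasic one lets them accumulate. Whenever a metal has to compete with protons for its binding sites, that difference can govern how much binds.

My sites are pectin's carboxyl groups, with a pKa near 3.5. Chloride would take me to about that pH and leave half of them protonated, whereas propionate should give about 4.8, with 95% ionized. Reaching for the familiar bottle could cost me barrier performance without my ever knowing.

I'll take propionate, since it can give lower oxygen permeance for the same calcium, probably through more crosslinking. I need 354 mg in 25 mL water, added slowly at 75 °C. I'll look for pH 4.4–5.0 after cooling, and set the blade near 1.2 mm if the thicker solution pours badly. Because other groups' findings conflict, I'll also cast replicates with 211 mg chloride and compare permeance times thickness.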